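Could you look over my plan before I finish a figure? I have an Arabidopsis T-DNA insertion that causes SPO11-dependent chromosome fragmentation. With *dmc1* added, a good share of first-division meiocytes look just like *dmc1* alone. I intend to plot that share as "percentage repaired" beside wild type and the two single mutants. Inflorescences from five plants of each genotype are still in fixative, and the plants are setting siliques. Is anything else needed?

Relabel that plot as first-division appearance. Univalents can carry breaks that only show when sisters come apart, probably because cohesion keeps the pieces aligned.

Your repair figure should come from anaphase II and early telophase II. Use the fixed material to collect at least 50 such cells for each of the four genotypes, spread over your five plants. Do not pool them with metaphase II, when centromeres are still joined.

Note bridges and fragment numbers, but do not treat unequal sets of whole chromosomes as breakage. Plot fragmented cells over total cells, with one point per plant at each stage. An increase between divisions larger than that in *dmc1* points to concealed damage. No reliable conversion from early counts exists, so you must measure this yourself.

Open the siliques as well. Seed numbers that remain at the insertion line's level, below *dmc1*, argue against full rescue. Use the word "repaired" only if the late cells resemble *dmc1* and a break marker confirms that the double mutant still makes breaks.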